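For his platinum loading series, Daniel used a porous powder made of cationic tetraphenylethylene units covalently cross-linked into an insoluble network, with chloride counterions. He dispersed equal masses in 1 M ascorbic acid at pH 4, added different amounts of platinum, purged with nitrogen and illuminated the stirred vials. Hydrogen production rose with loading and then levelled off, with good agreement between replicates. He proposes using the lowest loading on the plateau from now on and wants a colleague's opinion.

Daniel's choice is sound. Concentrated ascorbate causes trouble when a small cationic emitter depends on ion pairing to hold it in aggregates. The donor can then dissolve it, freeing its motion and abolishing activity until iodide or a similar anion reassembles it. His emitters are held in a covalent network, so exchanging chloride for ascorbate cannot release them into solution. An iodide titration to induce assembly is therefore unnecessary. He should adopt the lowest loading on the plateau and keep powder mass, stirring and illumination constant in later runs.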